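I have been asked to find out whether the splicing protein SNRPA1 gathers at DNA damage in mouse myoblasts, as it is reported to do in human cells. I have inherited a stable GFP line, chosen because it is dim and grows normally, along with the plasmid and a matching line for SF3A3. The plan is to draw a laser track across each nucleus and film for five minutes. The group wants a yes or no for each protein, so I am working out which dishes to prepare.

A stripe forms when available molecules reach damage and bind. Before sites saturate, enrichment goes roughly as site abundance × affinity × free fraction. In my dim line, most tagged SNRPA1 may be busy splicing, so I could get a flat trace despite perfectly good binding sites. Above all, I need conditions that enlarge the free pool.

First, I will check the expression level behind the human report. I will compare my line with transient expression at roughly two to four times its level, recording each nucleus's brightness before damage.

Second, I will give the dim line vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing. About an hour will do, since day-long treatment can deplete repair proteins such as RAD51. My instinct says that losing nascent RNA should weaken a stripe, but if supply is limiting, DRB should reveal one.

Third, I will image immediately after damage, because recruitment may be brief. From background-subtracted intensities I will calculate:

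R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]

Values above one mean recruitment and values below one mean exclusion, with undamaged regions setting the noise threshold. GFP alone must show no recruitment.

Fourth, I will read the conditions together. If extra expression and both drugs reveal stripes, limited availability is plausible. I will test that by photobleaching undamaged nuclei, where release should speed recovery. If mobility rises but recruitment falls at comparable damage, transcription-dependent binding sites become more likely.

Fifth, SF3A3 gets its own series. In human U2OS cells it leaves tracks, and these inhibitors deepen its exclusion, so I cannot let one subunit speak for another.

This explanation rests on one recruited protein in one cell type, making it a working hypothesis in myoblasts. I will report each answer with its conditions, since an induced stripe would not establish that endogenous SNRPA1 normally accumulates.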